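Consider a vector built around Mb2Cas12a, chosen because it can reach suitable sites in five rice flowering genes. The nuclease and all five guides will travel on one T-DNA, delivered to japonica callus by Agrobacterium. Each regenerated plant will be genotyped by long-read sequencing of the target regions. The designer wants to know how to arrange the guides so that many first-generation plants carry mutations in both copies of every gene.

Although Cas12a processes its own arrays, a compact array bounded by just two ribozymes can perform poorly in transgenic rice, even with a strong Pol II promoter to itself. Begin instead with a separate Pol II cassette in which each crRNA has its own hammerhead and HDV ribozymes. This arrangement approaches complete biallelic editing with LbCas12a at four targets, and also works with Mb2Cas12a. Because outcomes vary among laboratories, test both arrangements together using the same spacers, scoring lines biallelic at every site. Retain the array only if it does at least as well.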